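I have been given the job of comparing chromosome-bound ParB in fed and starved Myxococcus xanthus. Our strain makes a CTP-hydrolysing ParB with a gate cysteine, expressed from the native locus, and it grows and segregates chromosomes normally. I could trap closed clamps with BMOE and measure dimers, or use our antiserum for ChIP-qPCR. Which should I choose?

I might fear that the cysteine cripples ParB, but normal segregation argues against that. More troubling is that the first option detects a condition that the protein can shed after loading. A quickly lost signature undercounts the event that created it. New yeast histones can arrive at a repaired break without their acetyl mark building up, probably because enzymes promptly remove it.

My signature would be the closed gate. If it reopens quickly, both samples could look unloaded and I would miss a starvation effect.

I can only suspect this in Myxococcus. In Bacillus subtilis, ParB(T22C) scarcely cross-links in cells with every parS present, apparently because much localized protein is open. Hydrolysis-blocked E78Q closes largely without parS, so neither allele tracks loading.

I will choose ChIP-qPCR, measuring recovery relative to input at parS, its flanks and a distant locus in both conditions. One parallel BMOE sample will test my suspicion, since strong enrichment with negligible dimer would show that the cross-link misses bound protein here too.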